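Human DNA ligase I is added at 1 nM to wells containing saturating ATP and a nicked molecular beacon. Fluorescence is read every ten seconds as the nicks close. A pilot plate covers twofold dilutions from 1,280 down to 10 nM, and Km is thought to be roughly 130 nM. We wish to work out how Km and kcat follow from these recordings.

Let nicked and sealed beacon emit a and b units per nM. With starting substrate S and product P, fluorescence is F = a(S − P) + bP. Differentiating gives v = (dF/dt)/(b − a), with a and b obtained from dilution series.

This assumes that product brightens promptly. At high beacon concentrations the response can be delayed, so the early slope captures only part of v. True velocity is levelling off there, and the calculated velocity can therefore fall. A hyperbola accommodates this with a lower plateau and an earlier midpoint, understating Vmax and Km. Static standards need not repair a timing error.

It follows that the measurements belong below the delay. Place eight triplicate concentrations across about 10–225 nM, and use higher wells to find where lags start. Roughly 300 nM is a starting guess, with limited evidence and no established mechanism.

It also follows that fluorescence alone cannot demonstrate inhibition. That requires a matching decline in early product, calculated as fraction ligated × S, on a urea gel with quencher-free substrate.

Fit v = Vmax·S/(Km + S) to the valid range, then calculate kcat = Vmax/[E]. Since 2Km yields two-thirds of Vmax, expect modest precision. Should Km approach the ceiling, switch to gel time courses.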